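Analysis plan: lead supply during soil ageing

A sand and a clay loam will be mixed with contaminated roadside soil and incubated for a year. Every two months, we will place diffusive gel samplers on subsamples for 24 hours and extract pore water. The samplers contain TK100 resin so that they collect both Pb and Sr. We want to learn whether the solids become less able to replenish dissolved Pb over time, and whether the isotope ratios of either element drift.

The primary endpoint will come from additional Chelex samplers, deployed under identical conditions on every date. TK100 releases protons as it binds cations, which can apparently free sorbed Pb and raise the result roughly three- to tenfold. That could make the weakly buffered sand look like the better supplier.

For each resin, bound mass will be M = ce(Vlayer + Veluate)/fe, using the eluate concentration, the binding layer and eluate volumes, and the recovery for that resin and eluate fraction. We will then calculate cDGT = MΔg/(DAt) from diffusion layer thickness, diffusion coefficient, window area and time. The endpoint is R = cDGT/csolution, with values near 0.2 read as limited resupply.

If a Chelex measurement is lost, its TK100 partner will be reported only as an upper bound, even below 1. No conversion factor will be applied, since the excess varies with soil. Acidification is an inferred cause, so we will record acid buffering and compare sampler-face pH with bulk pH.

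TK100 will provide Sr and isotope ratios. Because our mixtures combine Pb sources, we will verify its Pb isotope ratios against Chelex.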